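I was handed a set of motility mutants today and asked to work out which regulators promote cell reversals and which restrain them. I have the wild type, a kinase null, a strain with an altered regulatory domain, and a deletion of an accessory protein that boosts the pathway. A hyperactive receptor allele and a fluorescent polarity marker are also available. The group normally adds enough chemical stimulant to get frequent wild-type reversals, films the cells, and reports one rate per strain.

My main concern is that single dose. It assumes that a strain without its brake would simply reach the wild-type ceiling sooner. But switching frequency need not keep rising with kinase activity. Losing inhibition under strong stimulation can shut reversals down, and I would then label an inhibitor as a required activator.

So I will first titrate every genotype from zero through the wild-type plateau, with the kinase null alongside and extra points around half the plateau dose. I won't force a saturating fit. If the regulatory mutant starts above wild type and drops below it, I will locate the crossover and compare strains on each side. I need to find that dose myself, since it may move with assay conditions.

If switching collapses, the deciding experiment is to weaken the pathway. I will combine the regulatory mutation with the accessory deletion, having checked that the deletion alone still permits reversals. Excess signal predicts that high-dose reversals return, perhaps to the moderate rate of the deletion alone. Insufficient signal predicts no rescue. If the double mutant resembles the regulatory mutant at low doses, that would also suggest that the two regulators act independently.

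Next I need to exclude chemical toxicity. I will compare the hyperactive receptor alone with the receptor plus the regulatory mutation, using no stimulant. If the combination reverses much less, the chemical is not needed for the collapse.

All of this depends on trustworthy low counts. Stick-slip movements can pass for reversals, so I will image about every 15 seconds for at least 10 minutes per cell and accept only direction changes in which the marker switches poles. Frequency will be verified reversals divided by tracked time.

Even with rescue, I will describe over-signaling as a genetic inference with an unresolved mechanism. Until I have the curves, inversion is only a possibility here.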